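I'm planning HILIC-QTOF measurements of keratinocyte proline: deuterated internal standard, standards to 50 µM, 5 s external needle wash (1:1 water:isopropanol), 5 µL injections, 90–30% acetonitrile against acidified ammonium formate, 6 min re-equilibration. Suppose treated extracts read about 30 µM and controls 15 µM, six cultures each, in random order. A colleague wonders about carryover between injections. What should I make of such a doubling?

Carryover is possible because an external wash cleans only the outside of the needle, leaving the bore, seat and valve to be flushed by mobile phase. Proline, however, is small, very soluble and has little affinity for steel or polymer seals. Water with isopropanol dissolves it readily, and a gradient ending at 30% acetonitrile is strongly eluting in HILIC, so little should remain on the column. A rough expectation is carryover well below 1%. Even at 1%, a 50 µM standard would add only 0.5 µM to the next injection, against a difference of 15 µM. Creating that difference would take about 30% carryover from the top standard, falling selectively on treated samples. In random order, carryover between extracts would instead tend to shrink the difference slightly.

The solvents could have side effects of their own. Aqueous wash entering with the sample, or incomplete restoration of the column's water layer, can distort HILIC peaks and shift retention. An external rinse leaves only a trace beside a 5 µL injection, though, and a fixed six-minute re-equilibration generally gives repeatable retention at ordinary flow rates. Any remaining effect applies to both groups and to the internal standard.

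Formate buffer and extract salts can also suppress ionization, but deuterated proline elutes almost together with proline and experiences nearly the same suppression. Its carbon-bound labels do not exchange appreciably in this mildly acidic eluent, so a twofold error in the area ratio is implausible.

The result should be read as a real, approximately twofold increase in proline in the treated extracts, with both values inside the calibration range. Given comparable cell input, it also means about twice as much proline per cell. A blank after the 50 µM standard will document the carryover, and the method needs no change.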